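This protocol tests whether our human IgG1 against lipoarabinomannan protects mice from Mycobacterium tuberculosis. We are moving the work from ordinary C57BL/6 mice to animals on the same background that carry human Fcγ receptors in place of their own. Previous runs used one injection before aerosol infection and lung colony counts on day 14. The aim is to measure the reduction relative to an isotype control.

1. Move the harvest to about day 21. Untreated humanized mice can carry fewer lung bacteria than wild-type mice at two weeks, leaving less room to show protection. They largely catch up by four.
2. Inject 50 μg intraperitoneally one day before infection and again on day 10 to maintain exposure. Anti-human antibodies usually rise only around weeks four to five.
3. Confirm that control counts sit far enough above the detection limit to reveal your expected reduction, because day 21 is a default based on limited evidence.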